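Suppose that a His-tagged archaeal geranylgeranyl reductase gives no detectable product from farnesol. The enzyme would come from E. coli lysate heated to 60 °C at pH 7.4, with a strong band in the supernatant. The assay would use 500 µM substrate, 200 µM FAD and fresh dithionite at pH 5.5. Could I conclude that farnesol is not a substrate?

A negative result depends on the catalyst having been available, and your evidence for that comes from a different buffer. Proteins that stay dissolved through heating can still aggregate on acidification, perhaps from subtle injury or from association with host debris. Your band therefore vouches only for pH 7.4, and a loss at pH 5.5 could pass for rejection of farnesol.

You could not draw that conclusion, since the little evidence there is indicates that this reductase largely precipitates at pH 5.5 after heat enrichment. Use unheated, metal-affinity-purified enzyme, which tolerates the shift. Elute it at pH 7.4 and acidify during reaction setup. Then spin an aliquot that has sat through the full assay conditions. Trust a negative only if a gel puts the enzyme in the supernatant and a known substrate is reduced alongside.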